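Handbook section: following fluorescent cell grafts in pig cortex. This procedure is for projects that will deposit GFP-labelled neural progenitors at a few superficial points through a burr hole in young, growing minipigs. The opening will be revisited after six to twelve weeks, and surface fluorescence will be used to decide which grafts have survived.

Graft images record only the cortex still exposed at reopening. In young Yucatans, limited observation shows lateral viral injection sites ending up under bone while medial ones stay visible. Grafts and other breeds need their own check.

1. Graft toward the midline, avoiding the sagittal sinus and cortical vessels, to reduce the risk of concealment.
2. Chart each graft against the vessels, because no margin is known to be safe.
3. Compare the chart with the rim on reopening, since hidden grafts can look dead.
4. Extend the hole over covered grafts and resecure the window before scoring survival.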